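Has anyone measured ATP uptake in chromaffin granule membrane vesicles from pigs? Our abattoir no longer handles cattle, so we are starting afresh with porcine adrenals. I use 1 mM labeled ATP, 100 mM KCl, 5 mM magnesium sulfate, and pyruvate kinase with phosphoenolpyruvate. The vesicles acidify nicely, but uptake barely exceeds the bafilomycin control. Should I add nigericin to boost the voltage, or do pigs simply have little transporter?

Your buffer could hide a perfectly active transporter. With 1 mM ATP, bovine vesicles work best around 5 mM chloride and take up almost nothing beyond 50 mM. Roughly two thirds of the potential signal survives even at your KCl concentration, and nigericin does not bring transport back. You can check your own voltage with oxonol V.

Replace the KCl with potassium acetate, then substitute chloride back in at 0, 2, 5, 10, 20, 50 and 100 mM. Subtract a bafilomycin control at each step and choose the highest net uptake.

Before running that series, remove two other inhibitors. Expect to lose about half your uptake to just 20 µM phosphoenolpyruvate or 3 mM sulfate. Switch to creatine phosphate with creatine kinase and 5 mM magnesium acetate. Avoid phosphate buffer, which inhibits too.

Repeat the series whenever you alter ATP, because more ATP moves the peak higher, probably to 10 to 20 mM chloride at 4 to 8 mM ATP. These guides come from cattle, so let your titration set the porcine values.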